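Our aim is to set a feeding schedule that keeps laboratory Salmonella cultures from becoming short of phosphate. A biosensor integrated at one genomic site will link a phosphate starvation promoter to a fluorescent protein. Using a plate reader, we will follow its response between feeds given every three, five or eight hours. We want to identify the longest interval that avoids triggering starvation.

The usual design would borrow an AAV or LVA degradation tag from a successful plasmid sensor, but that risks a sensor that never lights up. In one or more Salmonella strains, these tags erase the plate reader signal of a single chromosomal copy, even from a strong promoter. We could then read darkness as adequate phosphate and feed too rarely.

We will instead begin with mNeonGreen-ASV, which remains visible at single copy in rich medium and loses half its signal in approximately an hour after synthesis stops. Since experience differs across labs, and our medium and promoter may matter, we will verify this first.

Untagged, ASV and AAV sensors will be integrated at our site. Three independent cultures of each will be deliberately starved of phosphate and compared with nonfluorescent cells, starting with confirmation that the untagged sensor is bright. We will then halt translation and track tagged-to-untagged fluorescence for three hours.

Using a sensor that both detects starvation and resets between feeds, we will adopt the longest interval that produces no induction.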